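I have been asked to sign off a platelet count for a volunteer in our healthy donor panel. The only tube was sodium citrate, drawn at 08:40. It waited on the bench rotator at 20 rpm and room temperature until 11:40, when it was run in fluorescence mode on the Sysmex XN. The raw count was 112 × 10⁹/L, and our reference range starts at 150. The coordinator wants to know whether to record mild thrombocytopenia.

Dilution comes first: 112 × 1.1 gives about 123. I could add a routine 10–20% for citrate and still call this low, but that would ignore where the tube spent the morning. Even slow rotation clumps platelets, and fluorescence counting cannot recover them. After three hours I should expect about 30% to be missing, roughly twice the loss in a standing tube.

The fresh count is the measured count divided by (1 − fractional loss), so I get 123 / 0.70, or about 175 × 10⁹/L. This volunteer is probably normal. Fresh citrate can itself read around a tenth below EDTA, so the circulating count may be higher again.

I will report 123 as the dilution-corrected measurement and label 175 as approximate, since people vary widely and the allowance rests on limited evidence. A negative smear would not settle it, because a rule requiring five platelets per clump misses smaller aggregates. Before anyone records a diagnosis, I want a fresh sample counted promptly, in EDTA unless this volunteer clumps in it.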